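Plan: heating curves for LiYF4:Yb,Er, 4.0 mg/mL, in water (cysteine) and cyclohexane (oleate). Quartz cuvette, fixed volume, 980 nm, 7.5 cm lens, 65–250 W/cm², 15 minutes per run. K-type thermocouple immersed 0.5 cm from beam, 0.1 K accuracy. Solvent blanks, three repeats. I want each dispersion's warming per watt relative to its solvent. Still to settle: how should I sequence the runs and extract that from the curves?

I'll follow the energy. Light is reflected, transmitted or absorbed, and nearly all that is absorbed becomes heat, since little is re-emitted. Water takes roughly 40% over a centimetre, cyclohexane very little, and the particles perhaps a few percent at most. The aqueous excess will therefore be a small difference, vulnerable to drift.

Does that heat reach my thermocouple? Particles equilibrate with the liquid almost instantly, and diffusion across 0.5 cm takes roughly three minutes, with convection shortening that. The beam's core will be warmer, but a fixed probe should track bulk warming over 15 minutes, with similar offsets in blank and dispersion. Heat then leaves through the walls or by evaporation, so I'd cap the cuvette.

I'd bracket each dispersion run with its solvent at the same power, keeping the geometry fixed, returning to ambient between runs and varying the power order across repeats. I'd fit ΔT = ΔT∞(1 − exp(−t/τ)), omitting the initial lag and checking τ against cooling, since 15 minutes may not reach the plateau. Then I'd regress ΔT∞ against measured incident watts and report dispersion minus solvent in K/W. I'd add the slope ratio only where the blank rises well above 0.1 K, and multiply the excess by total heat capacity over τ to compare heat generation between solvents.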